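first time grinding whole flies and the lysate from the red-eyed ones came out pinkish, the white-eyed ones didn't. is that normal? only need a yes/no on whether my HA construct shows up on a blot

Yes, that's normal. The pink is eye pigment, which white-eyed flies lack, and it won't interfere with a yes/no HA blot.

Heat the lysate in sample buffer at 95°C for five minutes, spin at top speed for five minutes, and load about half a fly to one fly's worth, avoiding the debris and fat. Run flies without the construct alongside, so you don't mistake a background band for yours.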